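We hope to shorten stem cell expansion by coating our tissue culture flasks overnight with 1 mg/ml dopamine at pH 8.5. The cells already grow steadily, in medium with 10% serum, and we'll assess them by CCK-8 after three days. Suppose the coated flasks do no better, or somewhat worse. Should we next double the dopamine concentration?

Doubling assumes that the treatment helps and you have simply used too little. But when something benefits one stage of a process and hinders another, adding more may deepen the loss. Here attachment is already adequate, and expansion depends mainly on division, so heavier coating could cost you further cells.

Contact with polydopamine alone can make cells attach better yet multiply more slowly. The signal leads for about 12 hours and lags over 24–72 hours, as fewer cells accumulate with ordinary activity apiece. Why is unknown, and it isn't seen in all laboratories.

Check with a small plate comparing uncoated wells, your coating, a brief dilute coating, and collagen grafted onto polydopamine. Grafted collagen can raise the signal, whereas serum is no substitute. Measure CCK-8 and DNA at 6, 24, 48 and 72 hours, and switch flasks only for a surface that beats uncoated plastic in final cell number.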